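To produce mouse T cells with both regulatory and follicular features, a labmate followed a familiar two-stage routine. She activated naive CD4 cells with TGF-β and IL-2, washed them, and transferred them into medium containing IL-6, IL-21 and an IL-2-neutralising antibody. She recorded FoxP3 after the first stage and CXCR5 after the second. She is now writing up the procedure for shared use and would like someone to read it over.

Measuring the markers at separate stages does not show that any cell has both. Her first medium restrains CXCR5 through added IL-2, and her second dismantles the FoxP3 she has just induced. Costaining the final cells would probably reveal that most CXCR5+ cells lack FoxP3.

The shared procedure should describe one uninterrupted 3.5-day culture. TGF-β can induce both proteins if it is there when activation begins, and endogenous IL-2 maintains FoxP3 without shutting off CXCR5.

Users should plate 4×10⁴ naive cells in 200 µL complete RPMI in flat-bottom 96-plate wells bearing anti-CD3 and anti-CD28, both coated at 2 µg/mL. The starting medium needs 5 ng/mL TGF-β with 10 µg/mL each of anti-IFN-γ and anti-IL-4, subject to titration. IL-2, anti-IL-2, IL-6 and IL-21 all stay out.

At harvest, they should stain CXCR5 and intracellular FoxP3 together and anticipate upwards of roughly 40% double-positives. Suppression of Tfh-driven IgG1 switching will test function. Her write-up should note that this yield reflects mouse work in one laboratory, needs checking locally, and may not hold for human cells.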